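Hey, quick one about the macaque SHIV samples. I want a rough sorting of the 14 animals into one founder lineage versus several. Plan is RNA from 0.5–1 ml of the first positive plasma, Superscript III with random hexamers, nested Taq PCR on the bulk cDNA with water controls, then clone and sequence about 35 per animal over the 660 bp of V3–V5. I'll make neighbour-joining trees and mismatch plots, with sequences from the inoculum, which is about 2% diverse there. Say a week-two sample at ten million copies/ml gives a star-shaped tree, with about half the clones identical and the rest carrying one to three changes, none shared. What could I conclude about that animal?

If I imagine this animal being wrongly called single-founder despite clean water controls, my first suspect is template resampling. Bulk nested PCR can turn a handful of cDNA molecules into 35 similar clones. But this sample supplies five to ten million RNA copies, and even if only a rough 0.1% reached the PCR as amplifiable cDNA, that would be thousands of templates. Resampling is therefore unlikely here, though it could matter for an animal with a very low viral load.

Next I wonder about the enzymes. Reverse transcription and nested Taq PCR could plausibly contribute roughly 0.3–1 error per 660 bp clone, enough to explain much of the scatter you describe. Yet two typical inoculum variants differ at about 13 positions. Random errors wouldn't erase that separation, and PCR recombination between founders would leave shared changes in mosaic patterns. With no shared changes at all, I see no sign of either a second lineage or its recombinants.

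That leaves a founder the sample can't resolve. With 35 clones, you have about a 95% chance of catching a lineage at 8% frequency, so a rarer one could be missed, as could two founders identical across V3–V5. The inoculum's diversity makes the latter fairly unlikely unless one haplotype dominates it, which your stock sequences will show. Week two is also early for immune selection to have removed a major lineage.

I'd put this animal in the single-founder group. The pattern is what one recently expanded lineage should give, and the consensus is your best estimate of its V3–V5 sequence. I'd report it as one detectable founder lineage in this region, with minor lineages below roughly 8–10% not excluded. I wouldn't use the private changes to estimate mutation rate or infection time, since many are probably enzyme errors, but the method is adequate for your rough sorting.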